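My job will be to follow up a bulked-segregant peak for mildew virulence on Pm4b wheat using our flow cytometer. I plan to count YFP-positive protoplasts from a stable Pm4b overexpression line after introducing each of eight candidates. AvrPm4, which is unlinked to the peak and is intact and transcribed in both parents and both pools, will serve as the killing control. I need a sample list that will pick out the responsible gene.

AvrPm4 has to go into the candidate tubes too. Both pools express it, so loss of the trigger is a poor explanation for my peak, and I need to look for something that reduces killing. A cytometer cannot distinguish a suppressor from an inert protein when neither tube contains a trigger.

Each candidate gets four tubes, covering the two parental alleles with and without AvrPm4. I will add reporter-only and AvrPm4-plus-reporter controls, level the DNA with GUS plasmid, and count fluorescent cells in equal volumes from equal starting numbers. Before the full run, I must see AvrPm4 clearly lower that count on our instrument.

SvrPm4 shows the pattern to expect. It does not kill Pm4b cells, but the GBR_JIW2 allele, from a virulent isolate, lessens AvrPm4-triggered death, and the avirulent CHE_96224 allele fails to. I cannot assume that other variants behave alike, so those two go in as references. I will advance any gene for which only the virulent parent's allele raises the count above the AvrPm4 control.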